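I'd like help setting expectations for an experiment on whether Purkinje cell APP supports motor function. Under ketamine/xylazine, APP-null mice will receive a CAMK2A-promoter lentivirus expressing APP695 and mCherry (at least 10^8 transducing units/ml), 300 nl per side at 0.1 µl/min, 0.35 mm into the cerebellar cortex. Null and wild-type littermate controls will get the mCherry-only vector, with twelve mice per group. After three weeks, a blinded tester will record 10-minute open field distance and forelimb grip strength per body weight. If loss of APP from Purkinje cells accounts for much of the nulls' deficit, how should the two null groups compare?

Lentivirus transduces cells near the injection, and the promoter determines which of them express strongly. Could other cell types produce a rescue? They would need substantial expression, but in cerebellar cortex CaMKIIα is concentrated in Purkinje cells, so stray expression is an unlikely explanation. The mCherry will show the distribution in routine sections.

If your hypothesis is right, APP-treated nulls should travel farther and grip more strongly per body weight than mCherry-only nulls, shifting towards wild-type values. Expect partial recovery at most, since these small injections reach only a fraction of Purkinje cells. An improvement would support a Purkinje cell role, whereas no detectable difference would not exclude one.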